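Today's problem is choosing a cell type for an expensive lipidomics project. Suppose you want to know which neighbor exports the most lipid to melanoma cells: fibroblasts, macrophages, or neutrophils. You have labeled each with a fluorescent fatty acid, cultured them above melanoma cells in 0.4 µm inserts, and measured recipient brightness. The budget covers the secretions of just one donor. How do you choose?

Most people would rank the intensities and take the winner. But that ranks only the lipid that gets through the membrane. A donor using albumin or exosomes gets counted, while one shedding large microvesicles or droplets could look inactive. You need to pair every insert with unfiltered conditioned medium before choosing.

Start by giving each labeled, washed donor about 24 hours in dye-free medium. Collect it and pellet the cells at 300 × g for five minutes. Keep the floating lipid with the supernatant, and confirm under the microscope that the donors are gone. Now comes the part that matters most: do not sterile-filter it, spin it harder, or freeze it. Those habits can cost you the large carriers.

Add about 500 µL to each recipient well of a 24-well plate. Image at 6 and 24 hours, and later if signal is still developing. Repeat your inserts in parallel with matched cell ratios. You may include 1 or 3 µm pores, provided you check that donors do not crawl through.

Also test a portion of each medium passed through a 0.4 µm filter, which separates filtration from differences in dose and timing. Subtract background, divide filtered signal by unfiltered signal, and subtract that ratio from one. That is the fraction lost. Filter albumin-bound probe alone to check adsorption, test the last donor wash for carryover, and verify uptake with confocal stacks.

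A donor positive by both routes needs no contact and uses at least some small carriers. One positive only through unfiltered medium belongs back on your shortlist and may use large ones. Support for that size interpretation is slim, so isolate and image the particles. For a donor negative by both routes, examine direct co-culture before proposing contact dependence. Then choose your donor with the unfiltered results in hand.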